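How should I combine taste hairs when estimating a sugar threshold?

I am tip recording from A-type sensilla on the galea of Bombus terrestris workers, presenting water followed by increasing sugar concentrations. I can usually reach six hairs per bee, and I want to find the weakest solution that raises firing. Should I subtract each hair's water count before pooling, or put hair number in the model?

Best answer: Neither will do. Use only hairs 1–3, numbered from the tip, in every bee. Hairs 4–6 respond more to water, with spikes you cannot tell from the main sugar neuron's. Even nonstimulating sugars silence that response above roughly 10 mM. If yours does too, subtraction removes spikes that are no longer there and can inflate the threshold. An additive hair term likewise assumes a constant background. Find the lowest concentration exceeding water in the first three hairs. Evidence for this layout is limited, so check all six with water beforehand.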